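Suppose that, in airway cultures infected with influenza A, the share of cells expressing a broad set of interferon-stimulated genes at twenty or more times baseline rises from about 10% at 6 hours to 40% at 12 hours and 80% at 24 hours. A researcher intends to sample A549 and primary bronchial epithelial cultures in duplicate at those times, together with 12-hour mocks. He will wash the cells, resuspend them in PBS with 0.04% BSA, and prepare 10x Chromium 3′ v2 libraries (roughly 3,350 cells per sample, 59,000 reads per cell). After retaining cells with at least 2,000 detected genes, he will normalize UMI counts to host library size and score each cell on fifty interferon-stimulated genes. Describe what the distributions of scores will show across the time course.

If the distributions misled despite agreeing duplicates and quiet mocks, the cause would probably be specific to infected samples. One candidate is influenza host shutoff, which could push heavily infected cells below 2,000 genes. At 59,000 reads per cell, most intact cells should clear that threshold, and responders include bystanders with undamaged transcriptomes. Even losing a fifth of all cells, every one a nonresponder, would only move 40% to 50%. Normalizing to host counts also prevents viral RNA from diluting the scores.

Another candidate is RNA from lysed responders entering other cells' droplets. After washing, a rough ambient share of a few percent could lift the low scores, especially at 24 hours, but would fall far short of a twentyfold induction. Dropout is similarly limited, because combining fifty genes averages out individual missed transcripts.

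The scores should therefore form a low population near the mocks and a clearly separated high population, holding roughly 10% of cells at 6 hours, 40% at 12 hours and 80% at 24 hours. This will appear as a small upper group, then two substantial modes, then a dominant high mode, with some intermediate cells and possibly different peak positions in A549 and primary cultures.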